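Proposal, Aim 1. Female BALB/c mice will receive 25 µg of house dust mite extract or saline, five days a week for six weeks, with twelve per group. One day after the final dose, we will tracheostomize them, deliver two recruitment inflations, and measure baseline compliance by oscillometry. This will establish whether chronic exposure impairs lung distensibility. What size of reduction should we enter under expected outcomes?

Review. The aim concerns an organ's overall behavior, but the protocol first conditions that organ and then tests it with very small movements. Conditioning can erase an abnormality, and a narrow test can miss what lies outside its reach. An expected effect size therefore belongs to the procedure as much as to the disease.

Here the recruitment inflations may hide changes, and oscillating from a fixed pressure leaves starting air volume uncontrolled, which probably hides more. The estimate will lean toward no effect, inviting the conclusion that six weeks of allergen leaves distensibility intact.

As written, expect a reduction of about 3%, a known figure for this model that takes roughly 130–210 mice per group to detect. A partial pressure–volume loop only raises it to about 6%. The same lungs are about 35% less compliant when measured over their full range from a degassed state, and twelve per group is ample for that.

I would make this the primary endpoint. After oscillometry, add a terminal step under deep anesthesia, with about five minutes of pure oxygen and five of airway occlusion. Follow with slow inflation to 40 cmH₂O and deflation to −10, and fit the descending limb at 3–7 cmH₂O. Under expected outcomes, enter full-range compliance down about 35% and total lung capacity down about 25%, and state that unchanged oscillometry will not count as evidence of normal compliance.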